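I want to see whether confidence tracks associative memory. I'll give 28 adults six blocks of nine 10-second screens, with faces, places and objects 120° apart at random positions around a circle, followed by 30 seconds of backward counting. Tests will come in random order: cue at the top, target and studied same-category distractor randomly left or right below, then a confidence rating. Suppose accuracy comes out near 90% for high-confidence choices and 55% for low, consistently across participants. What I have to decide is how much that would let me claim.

Let's ask how someone could reach 90% without remembering which pictures belonged together. Simple familiarity would not do it, because both options were studied and come from the same category. One might happen to be more memorable, but it is as likely to be the distractor as the target.

Next we can consider location. A test picture will sometimes land near its studied position, and that match might attract a choice or raise confidence. However, study positions and test sides are both random, so the distractor gets this advantage as often as the target. Choosing by location alone would give us 50%. To create a 35-point gap, matches would have to be common, strongly persuasive and concentrated on targets, and the design provides no such concentration. If a reinstated layout helps someone retrieve the cue's partner, that is still associative memory.

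We should also check whether pooling could create the pattern, with good performers simply using higher ratings. Since the gap appears consistently within participants, that explanation fails too.

We can therefore claim that confidence tracks associative memory accuracy in this task, at a short delay filled with counting. Confident choices are usually correct, while low-confidence choices are close to the 50% guessing level. That supports using confidence to separate trials with strong associative evidence from those with little. It does not mean that low-confidence trials contain no memory, or that high-confidence trials involve recollecting the entire three-picture event.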